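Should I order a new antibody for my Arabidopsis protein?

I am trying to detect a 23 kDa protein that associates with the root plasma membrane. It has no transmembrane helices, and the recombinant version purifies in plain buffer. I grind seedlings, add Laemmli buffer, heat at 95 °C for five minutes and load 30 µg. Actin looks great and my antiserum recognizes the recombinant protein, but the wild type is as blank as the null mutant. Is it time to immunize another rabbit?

Try leaving out the heating first. Boiling in SDS can erase the band of a membrane-associated protein, even a small, globular one that purifies without detergent. Actin may tolerate heat that your target does not, and a purified standard need not behave like scarce protein in an extract.

Prepare fresh wild-type and null extracts on ice. Grind thoroughly and include protease inhibitors, since you can no longer count on heat to inactivate proteases. Add reducing Laemmli buffer and divide each extract in two. Keep one half at room temperature for 10–15 minutes and give the other your usual five minutes at 95 °C. Promptly run equal amounts on one gel, with recombinant protein treated both ways.

Look for a band present in the wild type and absent from the null, allowing for odd migration without heating. If it appears only in the unheated half, your earlier blots were false negatives. If heating works equally well, keep it.

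The evidence for this effect in such proteins is narrow and may not extend to yours, but one gel costs much less than another antiserum.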